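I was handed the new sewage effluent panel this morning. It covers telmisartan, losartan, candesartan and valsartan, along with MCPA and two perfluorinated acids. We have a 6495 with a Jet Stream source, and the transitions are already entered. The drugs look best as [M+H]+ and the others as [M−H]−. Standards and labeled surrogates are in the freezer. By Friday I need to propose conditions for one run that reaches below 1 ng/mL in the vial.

My first instinct, like anyone's, is 0.1% formic acid, since the drugs need protonating. On this source, though, that could leave me with a tenth of the sartan signal available from 1 mM ammonium fluoride. I'll start with fluoride. MCPA and the perfluorinated acids should move by only tens of percent, so the sartans get to decide.

The evidence for tenfold is limited to one lab and source design, so I want my own ratios. I'll inject 2 µL of a 5 ng/mL mix in replicate with each additive, in both polarities. A strong standard could saturate and disguise the gain. I must flush well between additives and open the windows, because the pH change will move peaks.

For each analyte, I'll take mean fluoride area over mean formic acid area, then find where its weaker transition reaches a signal-to-noise ratio of 10.

Effluent needs its own check. I want 100 × (spiked extract area − unspiked extract area) / solvent standard area within 80–120%, and I'm keeping the surrogates regardless.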